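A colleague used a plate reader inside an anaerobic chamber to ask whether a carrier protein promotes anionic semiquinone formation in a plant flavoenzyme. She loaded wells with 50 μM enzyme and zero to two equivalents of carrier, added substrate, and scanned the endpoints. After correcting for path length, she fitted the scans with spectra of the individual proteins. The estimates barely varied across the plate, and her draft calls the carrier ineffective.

That conclusion is premature. Adding carrier could produce more radical while binding makes each radical absorb less, leaving the estimates level.

She should preform semiquinone with dithionite, add carrier without further reductant, and compare the scan with the dilution-corrected sum of the separate scans. Lost absorbance with an unchanged electron paramagnetic resonance (EPR) spin count reveals an optical effect. She should then freeze matched endpoints with and without carrier, record nonsaturating EPR spectra, and convert their double integrals using spin standards measured identically. Those counts should decide what her draft says.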